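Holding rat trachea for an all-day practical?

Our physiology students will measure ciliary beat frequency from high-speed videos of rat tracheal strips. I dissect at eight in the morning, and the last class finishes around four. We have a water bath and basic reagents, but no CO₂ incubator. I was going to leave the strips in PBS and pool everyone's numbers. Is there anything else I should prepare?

Prepare a solution with glucose in it. Mouse trachea slows over several hours in Dulbecco's PBS, but keeps beating for 12 hours in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, with no calcium, magnesium or buffer added. For one liter, weigh out 8.77 g, 0.309 g and 1.80 g (anhydrous), respectively. Dissect in it and hold the strips at 37–37.5 °C, avoiding cold saline and the refrigerator.

Keep each class's numbers separate. With glucose, mouse cilia speed up by something like a third over the day, so any comparison needs a control strip from the same animal filmed at the same hour.

The evidence is slim even for mice, and rat is an extrapolation. Rehearse the full eight hours with some strips in L-15 plus 10% fetal bovine serum as a reference. Measure frequency from one second at about 300 frames per second, and also check pH, viability, beating cells per field and whether 1 µm beads travel steadily in one direction. Normal frequency can hide badly damaged tissue.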